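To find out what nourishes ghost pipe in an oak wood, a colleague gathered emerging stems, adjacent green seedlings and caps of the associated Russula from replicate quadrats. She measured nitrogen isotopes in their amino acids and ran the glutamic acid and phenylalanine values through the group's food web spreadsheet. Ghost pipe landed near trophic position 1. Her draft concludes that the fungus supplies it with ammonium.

The ammonium conclusion does not follow, since organic nitrogen from fungi can give the same score. The fungus raises glutamic acid δ15N, then the plant raises phenylalanine, and the spreadsheet's subtraction erases both. On limited evidence, that second rise is around 10–20‰.

She should redo the comparison one amino acid at a time, subtracting from ghost pipe first the quadrat's seedling mean and then, separately, the Russula value. If both compounds stand clearly above the seedlings' scatter, and phenylalanine shows the larger gain over Russula, her data favour organic uptake.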